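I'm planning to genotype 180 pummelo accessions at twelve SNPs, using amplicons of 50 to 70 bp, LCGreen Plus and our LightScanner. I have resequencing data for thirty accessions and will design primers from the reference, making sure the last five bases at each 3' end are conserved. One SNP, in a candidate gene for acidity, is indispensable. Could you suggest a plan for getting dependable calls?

Your five-base rule leaves most of each primer unchecked. In pummelo, a heterozygote with another heterozygous site even at a primer's 5' end can melt abnormally and be hard to call. Align your thirty accessions, clear both primers' full lengths of variants, and design spares.

Screen about two dozen diverse trees, viewing normalised and derivative curves. Sequence members of every curve group with outside primers. Hold back unusual heterozygotes and rerun them beside a normal heterozygote and both homozygotes. Replace markers whose extra shape persists.

Is that sure to work? No. Replacement removes an assay you cannot score, but it hasn't been shown to lower error rates, and primer trimming is only a first repair to try.

If the acidity marker misbehaves, sequence about 500 bp around it in the odd tree and three controls. If that confirms a heterozygote with a 5' variant, trim off that position, keeping the 3' end. Run all four in triplicate with each primer version separately. If the heterozygotes match only after trimming and stay distinct from both homozygotes, validate the trimmed primer on your panel. Otherwise, genotype that SNP by sequencing.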